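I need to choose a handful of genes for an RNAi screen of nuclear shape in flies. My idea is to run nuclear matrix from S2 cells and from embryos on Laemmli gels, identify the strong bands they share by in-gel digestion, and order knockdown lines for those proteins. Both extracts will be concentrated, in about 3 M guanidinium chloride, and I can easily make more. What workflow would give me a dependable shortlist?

Your shortlist needs identities of abundant proteins, and you can get those without the customary precipitation. Guanidinium and dodecyl sulfate will form a solid in the wells, but extracts like yours still yield reproducible in-gel proteomics.

Confirm that both samples are near 3 M, as mismatched salt can warp lanes. Combine 100 μl of extract with 25 μl of 5× Laemmli buffer, boil and load. Hold the gel at 80 V until the solid has appeared and the dye has moved into the stacker. With the supply off, wash out the wells and put fresh buffer in the gel compartment. Complete the separation, then excise and digest the shared bands.

Is it sure to work? No, not for every protein. It is a workable route for this material, but it is not proven better than cleanup, and how much protein leaves with the solid is unsettled. Do not rule out a gene because its product is missing, or rank candidates by small intensity differences.

Load the extracts as they are, and order lines for proteins you positively identify in both.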